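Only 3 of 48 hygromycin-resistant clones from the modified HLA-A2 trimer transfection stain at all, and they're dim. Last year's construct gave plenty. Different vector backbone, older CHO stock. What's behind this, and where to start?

My first suspect is the backbone. If hygromycin resistance has its own promoter, selection readily yields clones that have lost or silenced the trimer, especially if last year's vector linked the two through an IRES. Next comes the modification itself, since poor folding or weak peptide binding would explain why even the positives are dim. Groove substitutions such as K66A can lower surface expression even with the peptide tethered. The older CHO stock is least likely, though different drug sensitivity could let untransfected cells through.

Start by transiently transfecting the old and new plasmids side by side with a GFP marker, including another CHO stock if available. Stain at 48 hours with BB7.2 and an antibody to human β2-microglobulin, in case you've altered an epitope. Sequence the new plasmid meanwhile.

If only the new plasmid is dim, move its insert into last year's backbone. Recovery implicates the vector, while continued poor staining points to the modification. If both are poor in the older cells, test for mycoplasma and thaw another stock. If both express well, the trouble is selection or silencing, so repeat the kill curve at roughly 100 to 1,000 µg/ml and use an IRES-linked marker, linearising outside the expression cassette.

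Next time, sort the brightest few percent of the resistant pool before cloning. If you still have that pool, sorting it now may rescue this attempt.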